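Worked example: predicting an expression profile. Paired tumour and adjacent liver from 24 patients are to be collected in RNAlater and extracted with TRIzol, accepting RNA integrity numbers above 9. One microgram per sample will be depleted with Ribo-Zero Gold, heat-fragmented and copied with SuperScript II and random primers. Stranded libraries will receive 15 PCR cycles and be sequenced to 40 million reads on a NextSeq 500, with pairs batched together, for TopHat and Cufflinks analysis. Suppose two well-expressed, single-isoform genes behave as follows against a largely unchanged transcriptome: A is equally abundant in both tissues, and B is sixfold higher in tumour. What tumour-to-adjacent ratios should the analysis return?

I start by asking whether the workflow could manufacture a difference. Random priming, fragmentation and 15 PCR cycles all favour some sequences over others. However, I am comparing each gene with itself, so its length, GC content and priming preferences are the same in both tissues and largely cancel. To turn A into a twofold hit, the bias would have to differ twofold between tumour and adjacent liver, consistently across patients. With intact RNA, equal and generous inputs, and pairs processed together, I see no plausible source for that.

Next I consider normalisation. Sequencing measures relative abundance, so a large fall in dominant liver transcripts such as albumin could inflate other genes in the tumour. Here the background transcriptome is largely unchanged, so any such shift should be small. Both genes are also well expressed and have one isoform, which leaves Cufflinks plenty of reads and little ambiguity in assigning them.

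I expect tumour-to-adjacent ratios of about 1 for A and about 6 for B, corresponding to log2 fold changes near 0 and 2.6, with individual pairs scattered around those values.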